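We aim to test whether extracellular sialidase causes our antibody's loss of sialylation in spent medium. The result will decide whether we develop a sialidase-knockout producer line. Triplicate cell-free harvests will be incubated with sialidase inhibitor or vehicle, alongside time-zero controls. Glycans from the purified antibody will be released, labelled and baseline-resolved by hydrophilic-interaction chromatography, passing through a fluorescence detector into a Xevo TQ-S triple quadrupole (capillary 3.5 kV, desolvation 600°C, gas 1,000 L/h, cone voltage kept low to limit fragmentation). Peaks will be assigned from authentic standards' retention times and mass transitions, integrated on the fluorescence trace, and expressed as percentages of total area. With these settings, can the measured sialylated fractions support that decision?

If extracellular sialidase is responsible, the sialylated fraction should fall from its time-zero value in vehicle, the corresponding neutral glycans should rise, and the inhibitor should suppress both changes. The issue is whether the measurement could create or conceal that pattern.

The source settings are the first candidate. Sialic acid linkages are labile, so some in-source loss is possible even at low cone voltage, and sialylated and neutral glycans also ionise with different efficiencies. Both effects would matter if the fractions came from ion counts. Here they come from fluorescence, which is recorded before the glycans reach the source, so nothing happening there can alter the areas.

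Fragmentation could still mislead if it caused a sialylated peak to be assigned as neutral. However, a fragment formed in the source appears at its parent's retention time, whereas the true neutral glycan elutes earlier. Baseline resolution and authentic standards distinguish the two.

Some sialic acid could also be lost during purification, release or labelling. Those steps are shared by all samples, so proportional loss would lower the absolute values without creating a decline that depends on incubation and is prevented by inhibitor. Each glycan carries one fluorophore, and desialylated products remain in the total, so percentage area is a suitable measure of conversion.

The incubation itself offers other routes to an apparent loss, including chemical hydrolysis and selective degradation of sialylated antibody. Neither is expected to respond to a sialidase inhibitor, so both would appear in the two arms alike. Changes in biosynthesis are excluded because the harvests contain no cells. None of these alternatives therefore reproduces loss in vehicle together with protection by inhibitor.

The measured fractions can support the decision, and the experiment should proceed with the stated settings. A reproducible, inhibitor-sensitive decline large enough to matter for the product would justify developing the knockout line.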